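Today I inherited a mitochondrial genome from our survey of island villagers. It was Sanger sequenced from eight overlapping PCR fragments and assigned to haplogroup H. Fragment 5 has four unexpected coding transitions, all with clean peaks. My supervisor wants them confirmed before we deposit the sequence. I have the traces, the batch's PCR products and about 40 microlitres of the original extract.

My first thought was to repeat fragment 5. But if its variants return, I will have learned nothing about the other seven fragments. Since mtDNA does not recombine, discrepancies confined to one amplicon suggest exchanged tubes. Usually the odd piece is foreign, but it could be the only piece belonging to this villager.

I will check whether those four changes mark another lineage, particularly one in our batch. Then I will return to the extract, because stored products would preserve a swap. I need all of fragment 5, overlaps included, and at least one other fragment containing sites that separate the lineages. With this much DNA, I can check diagnostic sites in all eight.

Each new fragment gets classified separately. If fragment 5 now matches a freshly confirmed H background, I replace it whole. If it holds and the others change, I resequence the genome. If everything reproduces and fits one lineage, the variants are private. Two persisting lineages would send me looking for contamination or nuclear copies. Before depositing, I will inspect the overlaps and expected markers.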